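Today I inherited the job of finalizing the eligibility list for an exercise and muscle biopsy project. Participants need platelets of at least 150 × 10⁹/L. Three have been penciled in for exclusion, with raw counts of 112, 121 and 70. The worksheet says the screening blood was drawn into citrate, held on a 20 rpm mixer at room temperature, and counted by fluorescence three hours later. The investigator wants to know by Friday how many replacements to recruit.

These numbers come from an analyzer counting the platelets that remain separate when the tube is sampled. Citrate blood loses some to clumping while standing, and gentle continuous rotation roughly doubles that loss by three hours. I should expect about 30%, where I might otherwise have allowed 10–20%. Fluorescence does not recover the missing platelets, so I cannot settle recruitment from this worksheet as it stands.

1. I will confirm the anticoagulant, delay, agitation and counting mode for each tube. Time actually spent turning is the detail most likely to change my answer.

2. The counts are raw, so I multiply by 1.1 for dilution, obtaining about 123, 133 and 77.

3. I estimate each fresh count as corrected count / (1 − fractional loss). Dividing by 0.70 gives about 176, 190 and 110. The first two people are probably normal, while the third may truly be low. Allowing only 15% would have put the first at 145 and excluded them. Even fresh citrate can run about a tenth below EDTA, so circulating counts may be somewhat higher.

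4. I will report measured values with the estimates labeled approximate. Individual losses vary too much to clear anyone for biopsy by arithmetic, and the evidence covers a narrow range of equipment.

5. I will recall all three for promptly analyzed EDTA counts. Negative smears would not replace this, since small aggregates can escape a five-platelet clump criterion.

6. I will change the collection instructions to EDTA, which rotation barely affects. Anyone who clumps in it needs citrate counted immediately or magnesium sulfate kept upright, inverted only at collection and before analysis. Magnesium sulfate is stable at rest but would also lose about a third on our mixer.

I will tell the investigator to plan provisionally for one replacement and decide after the redraws.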